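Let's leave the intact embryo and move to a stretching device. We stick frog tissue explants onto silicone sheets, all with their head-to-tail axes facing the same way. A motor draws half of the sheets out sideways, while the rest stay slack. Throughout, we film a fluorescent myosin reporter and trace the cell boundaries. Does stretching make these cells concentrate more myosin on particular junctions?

Most of you would first score enrichment along the motor's direction. But stretching swivels boundaries that way, myosin and all, so your score can climb without recruitment. Let each cell choose its own axis. Fit its junction brightness to m + a·cos2θ + b·sin2θ, measuring θ from head-to-tail, and take √(a² + b²) before pooling cells. Compare that amplitude and its growth rate across explants. Then examine misalignment, |½·atan2(−b, −a)|, separately. Different groups reach different conclusions about recruitment, so check which quantity moves in your tissue.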